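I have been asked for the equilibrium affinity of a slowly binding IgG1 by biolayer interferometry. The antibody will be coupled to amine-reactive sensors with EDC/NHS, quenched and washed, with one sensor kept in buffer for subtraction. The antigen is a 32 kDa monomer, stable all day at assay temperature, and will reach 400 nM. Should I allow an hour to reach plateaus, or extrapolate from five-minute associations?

The obvious objection to an hour is antigen decay, but this protein lasts all day.

What gives me pause is prolonged exposure of a coating to something its control never sees. If the treatment strips the coating, that loss contaminates the measurement, as when cancer cells tear fluorescent gelatin from glass and the holes are counted as digestion. The interferometry version is that antigen binding makes some antibodies leave protein A or Fc receptors faster. The buffer reference undercorrects, and a low, early plateau poses as equilibrium.

That requires a reversible capture bond, however, and my sensors will have none. EDC/NHS joins the antibody to the surface through covalent amide bonds, which antigen binding won't break. Shortening the run would sacrifice the equilibrium data for no benefit. I will take the hour, subtract the buffer reference as usual, and fit the plateaus against concentration.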